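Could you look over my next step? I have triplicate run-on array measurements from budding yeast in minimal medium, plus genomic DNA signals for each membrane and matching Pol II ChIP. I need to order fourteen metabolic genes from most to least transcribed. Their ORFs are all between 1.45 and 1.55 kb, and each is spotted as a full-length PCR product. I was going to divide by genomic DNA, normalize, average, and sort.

Your plan is fine. Rankings of this sort go wrong when genes differ substantially in length or probe design. Normalized run-on signal drops faster with length than Pol II ChIP does, which flatters short genes, and the remedy is to subtract the difference between the assays' length curves for each probe type.

Your fourteen ORFs are all about 1.5 kb and share one probe type, so that adjustment would move them essentially equally. Divide by each membrane's genomic DNA signal, normalize, average, and sort. Show the replicate spread so that readers can recognize near ties.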